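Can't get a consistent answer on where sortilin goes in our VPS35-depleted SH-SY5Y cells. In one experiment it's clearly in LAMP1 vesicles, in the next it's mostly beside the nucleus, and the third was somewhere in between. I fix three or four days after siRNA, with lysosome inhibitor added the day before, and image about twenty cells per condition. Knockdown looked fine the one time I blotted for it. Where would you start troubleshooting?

I'd start with knockdown variability, since one blot can't vouch for three experiments. Fix at a single time, say 96 hours, keep seeding density and passage range consistent, and blot a sister well every time, aiming for at least 80% depletion. SH-SY5Y cells transfect unevenly, so co-stain for VPS35 or VPS26 if you can.

The inhibitor is my next suspect. A day of bafilomycin or chloroquine disrupts sorting by itself and can cluster swollen lysosomes beside the nucleus. Prolonged bafilomycin can also hold some lysosome-bound proteins in the Golgi, though sortilin may not be one of them. Try leupeptin (100 µM) plus E64d (10 µM) for a fixed six hours, extending to 16 if the signal is weak.

Your two patterns could also be the same compartment, because both the TGN and many lysosomes sit beside the nucleus. Co-stain sortilin with LAMP1 and golgin-97, take confocal stacks, and measure the fraction in each compartment in 50 or more cells, chosen without viewing the sortilin channel.

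One experiment should separate these: control and VPS35 siRNA, each with and without inhibitor. If localisation tracks residual VPS35, it's the knockdown, whereas a shift in treated controls implicates the drug. You can also check now whether your old images show LAMP1 clustering with the perinuclear sortilin. If depletion stays patchy, move to a selected CRISPRi or shRNA pool.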